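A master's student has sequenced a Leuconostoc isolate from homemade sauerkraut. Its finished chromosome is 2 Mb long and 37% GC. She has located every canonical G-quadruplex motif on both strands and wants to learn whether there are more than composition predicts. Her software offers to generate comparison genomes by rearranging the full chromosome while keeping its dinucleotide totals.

1. Why might that comparison exaggerate enrichment?

Low-GC chromosomes often contain G-rich regions, a kilobase or longer, that generate motifs by chance. Rearranging everything disperses their guanines and sets the expectation too low.

2. What should she do instead?

She should shuffle inside 1-kb windows, keeping dinucleotides and window order, and recount about 1,000 times. Enrichment requires that few replicates reach her observed total.

3. What if an excess appears only with full-chromosome shuffling?

The motifs share it with the surrounding DNA. She should not claim enrichment, though they could still have a function.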